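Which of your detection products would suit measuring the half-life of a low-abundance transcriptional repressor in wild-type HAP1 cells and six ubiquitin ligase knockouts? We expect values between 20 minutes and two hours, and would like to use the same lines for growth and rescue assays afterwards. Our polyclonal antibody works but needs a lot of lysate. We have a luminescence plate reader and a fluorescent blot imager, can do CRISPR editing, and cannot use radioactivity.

I'd use an endogenous HiBiT knock-in with Promega's Nano-Glo HiBiT Lytic Detection System. It is sensitive enough for many scarce proteins in 96-well plates, and the 11 amino acid tag usually leaves lines suitable for growth and rescue assays.

Insert it using Cas9 and a single-stranded oligo donor, ideally making the knockouts from one validated tagged clone. Terminal tags can mask degrons, so first compare tagged and untagged abundance and decay with your polyclonal, and check repression of a known target. Match ploidy too, as HAP1 cells readily diploidise. Later, confirm any key growth or rescue result in an untagged knockout, since a change in repressor level that wild-type cells tolerate could matter once a ligase is missing.

Seed about 20,000 cells per well in triplicate. Add cycloheximide at 50 to 100 µg/mL for 0, 10, 20, 40, 60, 120 and 240 minutes, staggering additions so that you lyse everything together. Subtract the untagged background, normalise each line to time zero, and fit decay curves from three independent experiments. Include 10 µM MG132 to test proteasome dependence.

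Depending on what you find, three alternatives are useful:

- The Nano-Glo HiBiT Blotting System confirms that the signal is full-length protein, provided your imager also reads chemiluminescence.
- Intracellular LgBiT with Endurazine substrate gives live kinetics from fewer wells, although LgBiT binding may alter turnover.
- A HaloTag pulse-chase avoids cycloheximide and suits your fluorescent imager, which helps if knockouts greatly extend the half-life, but the tag is much larger and detection is less sensitive.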